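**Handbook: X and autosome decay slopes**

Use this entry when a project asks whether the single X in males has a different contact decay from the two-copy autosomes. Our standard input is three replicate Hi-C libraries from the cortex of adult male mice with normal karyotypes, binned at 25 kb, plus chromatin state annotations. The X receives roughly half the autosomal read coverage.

The usual approach is to match coverage and compare slopes, which falls short where homologs pair somatically, as in flies. There, a chromosome without a partner is predicted to refold and decay more slowly even at unchanged activity. These samples are from mouse cortex, where homologs normally occupy separate territories. The autosomes are unpaired too, so proceed as usual.

1. Downsample raw cis counts to equal coverage per bin, because the X starts with fewer reads.
2. Balance each chromosome separately without the first two diagonals, to reduce bin biases and the influence of short-range artefacts.
3. Plot median contact against separation on logarithmic axes and fit the straight portion, initially 50–375 kb. Use one range throughout so that slopes are comparable.
4. Judge the X against the spread among autosomes in every replicate, since chromosomes ordinarily vary somewhat.
5. Compare matching chromatin states, because composition can affect decay.
6. Report any reproducible difference directly. No pairing simulation is needed, because the X has no pairing to lose relative to these controls.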